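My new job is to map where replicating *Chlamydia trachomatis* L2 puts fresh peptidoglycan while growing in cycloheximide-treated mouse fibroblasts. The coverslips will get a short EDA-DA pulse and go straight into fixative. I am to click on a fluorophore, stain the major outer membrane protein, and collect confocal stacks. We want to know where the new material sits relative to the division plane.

This probe and organism make me think about label that survives washing. That matters when living bacteria carry on after the wash and someone takes their steady fluorescence to mean that the same peptidoglycan is still there. The signal disappears under MreB inhibition and comes back after drug removal with no further probe, so a stability question would need chases with and without the inhibitor.

But my coverslips are fixed the moment the pulse ends. There is no later interval in which lost label could be replaced, and whatever is in the wall was incorporated during the pulse. That is exactly what I have been asked to locate. An inhibitor arm would contribute nothing to the map.

I'll keep the pulse length the same for every coverslip and have the fixative ready beforehand. A coverslip without probe will show the click background, and I'll check channel alignment before scoring positions against the membrane outline. Then I'll take the stacks as planned and read the labeled bands as sites of new synthesis.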